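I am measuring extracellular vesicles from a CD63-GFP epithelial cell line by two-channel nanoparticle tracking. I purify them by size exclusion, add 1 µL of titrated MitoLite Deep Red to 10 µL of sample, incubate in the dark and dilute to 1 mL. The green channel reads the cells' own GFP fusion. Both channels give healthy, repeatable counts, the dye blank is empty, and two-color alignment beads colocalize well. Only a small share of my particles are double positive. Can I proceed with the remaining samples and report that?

A hasty verdict would blame your low overlap on interference between stains and discard a reasonable measurement. That concern arises when fluorescent concanavalin A is added together with MitoLite, which can nearly empty the red channel and is handled by adding MitoLite first. Your green label is made by the cells, however, and there is no lectin in the tube. You add just one reagent, so there are no additions to stagger, and your red counts are healthy.

Go ahead with your present protocol. Keep particle input, incubation time and camera settings constant, and continue running blanks and alignment beads. Include an aliquot without MitoLite to check red background and to see whether staining alters scatter size or count. As a routine membrane control, confirm that the overlap disappears after 30 minutes in 0.5% NP-40 before dilution.

Give the double-positive count once as a fraction of GFP positives and once as a fraction of MitoLite positives. You can then report that the labels mark mostly different particles at your instrument's detection limits.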